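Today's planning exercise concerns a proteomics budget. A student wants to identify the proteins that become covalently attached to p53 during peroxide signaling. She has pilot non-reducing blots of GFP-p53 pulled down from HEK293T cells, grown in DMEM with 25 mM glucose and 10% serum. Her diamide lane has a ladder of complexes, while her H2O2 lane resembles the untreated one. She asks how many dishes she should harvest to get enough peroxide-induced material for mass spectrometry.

The number that should catch your eye is 25 millimolar glucose. Cells grown at that concentration can yield next to no p53 disulfides after a peroxide bolus, so more dishes would mostly buy her more monomer. Substituting diamide would not establish which partners respond to peroxide, either.

She should first redo the pilot with cells cultured in 5.6 millimolar glucose and exposed in that medium, where the yield can approach her diamide ladder. The change has to precede treatment, because PBS during the pulse alone does not help. Our best guess is that abundant glucose sustains NADPH production and therefore rapid disulfide removal.

That mechanism is untested, and the effect itself has only modest support from tagged p53 in this cell line. She should therefore blot both media side by side, trying overnight and several days of adaptation, and confirm that reductant collapses the ladder. Each medium needs an untreated sample, or she might credit peroxide with partners induced by glucose shortage. Only then can she estimate the number of dishes, using the yield from the condition that works.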